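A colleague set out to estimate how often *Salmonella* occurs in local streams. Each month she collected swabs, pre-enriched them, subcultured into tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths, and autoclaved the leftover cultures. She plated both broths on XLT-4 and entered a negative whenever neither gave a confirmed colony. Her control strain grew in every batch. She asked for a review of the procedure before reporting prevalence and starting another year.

The pre-enrichments went into the autoclave without ever being plated. With surface water, that culture can hold recoverable *Salmonella* even when both broths yield nothing, so her negatives are unproven. Water-stressed cells may not tolerate the broths, although that explanation is untested. Her healthy control could not reveal such a loss.

She should run future swabs as follows, at BSL-2.

1. Shake each swab for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.
2. Move 1 mL into 10 mL TT and 0.1 mL into 10 mL RV, and incubate for 20–24 hours at 37°C. Standard methods hold RV near 42°C, so record the temperature used.
3. On the same day, streak the pre-enrichment itself onto XLT-4. This is the essential change. If it must wait, refrigerate the culture and streak it when both broths prove negative.
4. If modified semisolid RV is available, inoculate it with 0.1 mL pre-enrichment and incubate for 20–24 hours at 37°C.
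5. Streak each broth and any spreading semisolid growth onto separate XLT-4 plates. Hold all plates at 37°C and read them at 24 and 48 hours.
6. Purify up to three suspect colonies and confirm them by agglutination or PCR.
7. Count a confirmed isolate from any route as a positive. Write "not detected" only when all routes, including the direct plate, are negative.

She should log each route and calculate the monthly share of positives that both broths missed. It could be a tenth or more overall, and misses can cluster for months, imitating seasonal absence. The evidence is narrow, so her own tally is the best guide. She should keep the broths, report the finished year as a broth-only minimum, and compare years using only the routes they share.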